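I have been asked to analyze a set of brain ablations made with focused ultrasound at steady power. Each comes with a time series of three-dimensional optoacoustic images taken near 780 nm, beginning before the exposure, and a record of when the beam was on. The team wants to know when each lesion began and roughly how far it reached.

I need to find where the rise breaks off. Coagulation probably shades the core through scattering, so the brightest tissue may lie outside it. I will average fractional change from baseline in thin ellipsoidal shells around the focus and fit A(1 − exp(−t/τ)) to beam-on frames. Shells with a real but interrupted rise and R² below 0.95 count as lesioned. The outermost of these brackets the edge, and the central downturn suggests onset. Other groups have had mixed results, so I must test this against histology.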